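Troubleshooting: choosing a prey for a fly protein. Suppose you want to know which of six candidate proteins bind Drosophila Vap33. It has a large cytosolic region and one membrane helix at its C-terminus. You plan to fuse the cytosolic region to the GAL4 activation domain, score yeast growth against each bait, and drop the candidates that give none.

That C-terminal helix makes Vap33 tail-anchored, and your prey omits it. The tail-anchored lettuce transcription factor LsNAC069 gives selective GAL4 signals with its anchor intact, while fragments lacking the anchor region lose them, even for partners confirmed in plant cells. Vap33 could behave similarly. Clone it through its native stop codon, with the activation domain at the N-terminus, and test a version ending just before the helix alongside. Include empty-vector and unrelated-protein controls, and blot both preys. Keep all six candidates until they have been tested against the anchored protein.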